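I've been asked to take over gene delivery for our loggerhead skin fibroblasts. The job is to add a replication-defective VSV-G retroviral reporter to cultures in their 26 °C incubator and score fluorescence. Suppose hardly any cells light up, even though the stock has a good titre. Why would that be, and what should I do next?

I should expect that outcome, because these cells transduce badly at the temperature they grow at. The same vector reaches around a third of them at 37 °C. Perhaps integrase or another vector enzyme needs mammalian warmth, or perhaps uptake speeds up, but neither explanation has been tested. Overnight warming works whichever is responsible.

So I won't discard the stock. I'll set up heated and unheated wells without vector to follow recovery, infect at 37 °C for 12–20 hours under biosafety level 2, then refeed the cells and move them back to 26 °C.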